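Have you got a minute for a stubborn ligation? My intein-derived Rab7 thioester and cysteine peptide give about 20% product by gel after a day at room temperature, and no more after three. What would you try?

I'd try fresh thioester with MPAA as the catalyst. A plateau suggests that a reactant has died, most likely through thioester hydrolysis during a slow MESNA ligation. First get an intact mass of the unreacted Rab7, ideally with the starting stock and peptide, then work through these:

1. If Rab7 is 124 Da below the MESNA thioester, it has hydrolysed and cannot ligate. Cleave a new batch cold, near pH 7, and use it immediately.
2. If thioester remains, the peptide may have oxidised. Add 5 mM neutralised TCEP and fresh peptide to an aliquot and see whether it restarts. Peptide that is 12 or 26 Da heavy suggests an aldehyde has capped its cysteine, so replace it.
3. If both are intact, check the final pH, because TFA from the peptide can overwhelm the buffer. Spin a sample to check for precipitation too.

For the next attempt, use 100 to 200 µM Rab7, 1 to 2 mM peptide, 50 mM MPAA and 5 mM TCEP in 100 mM HEPES at pH 7.2, overnight at room temperature. Include salt, magnesium and GDP to keep Rab7 stable. If the peptide is prenylated, solubility becomes the first suspect, so screen detergents, starting with CTAB.

Should it still stall, add peptide during intein cleavage so that the thioester reacts as it forms.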